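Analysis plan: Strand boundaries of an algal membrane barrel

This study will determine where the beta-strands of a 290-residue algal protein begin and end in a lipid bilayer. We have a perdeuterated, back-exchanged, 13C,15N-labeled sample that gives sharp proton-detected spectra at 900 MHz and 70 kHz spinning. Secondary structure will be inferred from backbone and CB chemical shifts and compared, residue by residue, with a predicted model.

Locating boundaries requires continuous assignments. The six standard 3D spectra alone may leave roughly three quarters of this chain unassigned, probably because amide overlap confuses carbon grouping. We will therefore also acquire 4D (H)COCANH and (H)(CO)CACONH from the outset, substituting 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH if sensitivity trials favor them. Either pair may about double automated coverage. Since support for that estimate is slim, we will assess it using peak-list subsets in FLYA. Once gains level off, effort will go to manual extension, and boundaries will be reported only within verified stretches.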